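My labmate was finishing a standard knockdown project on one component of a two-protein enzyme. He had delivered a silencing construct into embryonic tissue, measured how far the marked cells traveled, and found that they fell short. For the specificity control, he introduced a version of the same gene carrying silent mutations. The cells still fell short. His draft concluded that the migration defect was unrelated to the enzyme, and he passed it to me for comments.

I told him that the conclusion goes beyond the data. His control assumes that the restored protein will find an endogenous partner and assemble. When a subunit needs its partner to stay soluble or to work, that assumption can fail, even with the partner's gene untouched. The cell may simply have too little available. Failed assembly and off-target silencing then look identical under the microscope.

**The essential revision is to add back both proteins together.** He should run the non-targeting control beside knockdown plus empty vector, knockdown plus resistant target, knockdown plus partner, and knockdown plus both. Each add-back should be judged against the knockdown, to show improvement, and against the control, to show how complete it is. Recovery confined to the pair would argue for a specific defect and reverse his conclusion.

To prepare, he should measure soluble and total target protein when it is expressed alone and with the partner. Aggregation alone, or stabilization in company, is a warning of dependence. His two promoters must be active in the same cells at the same time. He should then titrate the target in closely spaced doses, with the partner supplied, and adopt the lowest fully effective one.

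Three checks will protect the interpretation. Expressing the partner and the pair in unsilenced tissue will expose overexpression effects. Silencing the partner should reproduce the defect. Scoring while migration is under way, about four days after delivery in embryonic mouse cortex, will catch delays that later disappear.

Once wild-type rescue works, an inactive catalytic subunit can test whether enzyme activity is required. Variants can follow at comparable protein levels with the partner included. Since that arrangement can flatter an unstable variant, he should assay solubility and activity independently.

I added that this advice rests on little direct evidence. Proteins that are stable alone may need no help, so he should treat partner dependence as a possibility to test.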